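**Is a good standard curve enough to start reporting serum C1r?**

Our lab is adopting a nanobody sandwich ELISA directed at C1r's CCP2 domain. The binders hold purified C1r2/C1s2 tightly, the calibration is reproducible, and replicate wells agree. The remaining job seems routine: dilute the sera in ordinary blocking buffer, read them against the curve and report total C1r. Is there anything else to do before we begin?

You could end up reporting almost no C1r for sera that contain plenty. Your validation used purified material, whereas blood carries C1r packed into C1 together with C1s and C1q. That packing probably keeps CCP2 nanobodies out, however well they bind the tetramer. Do not count on dilution to undo it, either. A model may predict dissociation at 1:100 while the wells remain blank.

The essential change is 5 mM EDTA, which strips away the calcium C1 needs. Include it in calcium-free PBS with 0.5% BSA and 0.05% Tween-20, and make that your only diluent for sera and standards. Start sera at 1:100, go further as your curve requires, and give them two hours on the plate at 37 °C.

This has not been widely validated across nanobody pairs, so see what yours does. Leaving EDTA out should reduce the serum signal while sparing that of purified C1r. Before calling the values total C1r, also confirm that matched EDTA plasma agrees, that serial dilutions give consistent answers, and that extra chelator reveals nothing more.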